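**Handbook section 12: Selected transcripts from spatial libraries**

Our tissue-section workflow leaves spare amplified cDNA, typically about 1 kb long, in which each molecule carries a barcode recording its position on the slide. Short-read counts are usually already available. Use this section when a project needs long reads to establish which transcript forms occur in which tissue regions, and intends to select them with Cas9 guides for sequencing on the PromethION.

Do not rely on the phosphatase-only procedure used for genomic DNA. Its surviving 3′ hydroxyls appear to accept one adapter strand, creating products that persist through washing and can leave more than half the pores showing adapter.

1. **Count the ends.** Multiply micrograms by three and divide by mean length in kilobases. Our usual 2 µg gives about 6 pmol, against 0.2 pmol for 30 kb DNA, which explains why cDNA needs extra protection.
2. **Block before cutting.** Treat that 2 µg for two hours at 37 °C in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. This is the essential step, because the added nucleotide has no 3′ hydroxyl to extend or ligate.
3. **Heat to 75 °C for 20 minutes and bead-purify.** Leftover reagents could otherwise block the target ends too.
4. **Dephosphorylate.** Use a heat-labile enzyme (37 °C, 30 minutes) to remove background 5′ phosphates. Inactivate it (80 °C, five minutes) so that fresh cuts keep theirs.
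5. **Cleave the targets.** Use 10 pmol of Cas9-guide complex (37 °C, 15 minutes) to create new ligatable ends.
6. **Digest Cas9.** Use thermolabile protease (56 °C, 10 minutes), then inactivate it (70 °C, 15 minutes), unless your enzyme needs other conditions. Bound Cas9 hides one end, so removing it improves yield severalfold and lets reads run both ways.
7. **Tail with dA and ligate adapters.** Clean with 0.4× beads and Short Fragment Buffer to remove free adapter.
8. **Watch the first half hour.** Lingering adapter points to poor blocking, while vacant pores point to scarce adapted target.
9. **Assess the reads.** Record reads per available pore per minute, starts at guide sites and directional balance. A foreign DNA spike with a target site reveals chimeras, which could misplace transcripts.

Pilot each panel first. Evidence covers only abundant human repeats on R9.4.1, newer chemistries are untested, and small panels may yield far less.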